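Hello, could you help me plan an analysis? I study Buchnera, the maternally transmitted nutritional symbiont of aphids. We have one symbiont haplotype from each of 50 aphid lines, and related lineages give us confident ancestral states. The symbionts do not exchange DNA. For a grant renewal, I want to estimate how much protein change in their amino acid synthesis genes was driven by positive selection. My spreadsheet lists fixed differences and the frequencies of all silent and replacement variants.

Your most consequential decision is whether to keep variants above 75% frequency. They are often trimmed as a precaution. In a clonal symbiont, though, sweeps can pull slightly deleterious changes all the way to fixation, and those common variants are your evidence of it. Trimming them can make protein decay look like adaptation.

**First, summarise the frequencies.** Let pA(i) and pS(i) count derived replacement and silent variants present in i lines. Your low class is 1–7 lines, medium is 8–37, and high is 38–49. Obtain R = ΣpA/(ΣpS + 1) per class and overall. Also obtain WA and WS, the class means of i × pA(i) and i × pS(i), counting empty positions as zeros.

**Next, calculate three contrasts.**

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(overall).

Resample complete haplotypes, taking percentile bootstrap limits for D1 and bias-corrected accelerated limits for D2 and D3.

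**Then estimate twice.** With kA replacement and kS silent fixed differences, the adaptive count is a = kA − kS × PA/(PS + 1). Sum the polymorphisms PA and PS over 8–37 lines, then over 8–49. Every 0.05 of error in their ratio costs five substitutions per hundred silent fixations.

**Decide which figure leads.**

- A clearly positive D1, with a positive narrow-window estimate to support sweeps, points to hitchhiking. Lead with 8–49, more tentatively if D3 is large too.
- A negligible D1 with negative D2 and positive D3 points to beneficial lineages competing. Lead with 8–37, because their lingering mutations depress the wider estimate.
- A strongly negative D2 with D3 no greater than zero points to background selection, irrespective of D1. Either figure could be a severe underestimate. Asymptotic McDonald–Kreitman extrapolation may help, though it corrects only for harmful polymorphisms.

**Finally, show both figures and their counts.** Support for this plan comes from small, fully linked simulated sequences, without demographic change or selection on silent sites. Bottlenecks might imitate competition between lineages, so check your aphids' population history before accepting that reading.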